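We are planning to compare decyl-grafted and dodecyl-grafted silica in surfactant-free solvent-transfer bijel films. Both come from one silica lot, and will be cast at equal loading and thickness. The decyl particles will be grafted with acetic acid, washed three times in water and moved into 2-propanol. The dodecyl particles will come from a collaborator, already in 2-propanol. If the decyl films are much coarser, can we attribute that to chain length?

Film thickness could alter the rate of solvent loss, but you are matching it. What you haven't matched is how the two stocks reach their common solvent. Being in the same liquid now doesn't make surfaces equivalent, because charge can reflect an earlier bath, and that difference gets assigned to whichever variable is on the label.

Your decyl particles will probably leave the water near pH 3, while your collaborator's may have been neutralized. In dodecyl-silica fibers, going from pH 3 to 8 alone makes domains roughly tenfold finer, with hardly any change in contact angle. The cause is unknown, and the effect needs testing in decyl films, but it could account for your whole difference.

Before drawing that conclusion, ask for the collaborator's last aqueous pH, or better, for particles still in water. Bring both stocks to the same measured value, between 7 and 8, with 0.1 M NaOH, and then exchange each twice into 2-propanol. Include several coverages, since the best one can differ between chains, and keep an unadjusted decyl sample. If acidity is responsible, the decyl films should become finer when their particles are raised to pH 7–8 before transfer.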